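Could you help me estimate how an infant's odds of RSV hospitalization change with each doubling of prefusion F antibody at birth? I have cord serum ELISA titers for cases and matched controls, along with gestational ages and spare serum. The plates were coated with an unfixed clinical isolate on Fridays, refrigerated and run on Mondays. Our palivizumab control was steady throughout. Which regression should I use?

Check the antigen before fitting anything. Many clinical isolates deteriorate faster at 4 °C than at 20 °C, so your titers may miss prefusion-specific antibodies. Palivizumab binds both conformations and would not reveal this.

The effect on plates is uncertain, so compare your weekend coat with a fresh one-to-two-hour coat at 20 °C. In triplicate, measure background-subtracted signals for prefusion-specific AM22 (P) and palivizumab (T). If P/(P + T) is lower after refrigeration, rerun the sera on freshly coated plates. Then fit conditional logistic regression on log2 titer, adjusting for gestational age.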